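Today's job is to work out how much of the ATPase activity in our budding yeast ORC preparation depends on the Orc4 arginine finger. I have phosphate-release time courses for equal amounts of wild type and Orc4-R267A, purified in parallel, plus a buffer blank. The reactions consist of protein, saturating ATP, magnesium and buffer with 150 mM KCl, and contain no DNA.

This mutant misleads when a readout depends on origin occupancy, because ATP fails to stimulate its DNA binding under stringent conditions. My tubes have no DNA, so that weakness cannot affect the comparison, and I can use it as an ordinary catalytically dead control. I will subtract the blank, fit the linear part of each time course and divide each slope by the amount of ORC. Wild-type turnover minus mutant turnover gives the activity that depends on the arginine finger, which I will report with its uncertainty.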